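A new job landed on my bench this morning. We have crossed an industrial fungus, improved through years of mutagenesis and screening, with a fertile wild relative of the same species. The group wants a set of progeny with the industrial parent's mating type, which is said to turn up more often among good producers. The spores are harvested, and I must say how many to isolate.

I cannot simply double the number wanted. Mutagenized parents often carry rearrangements and harmful mutations that kill some spores, so even randomly picked survivors need not segregate 1:1. Enrichment among good producers does not reassure me, since that type could still be rare overall. I will type 50–100 unselected viable progeny from this very cross, estimate the wanted fraction p, and plan on k/p isolates for k wanted, plus a margin for chance and losses. If p is a quarter, the work doubles.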